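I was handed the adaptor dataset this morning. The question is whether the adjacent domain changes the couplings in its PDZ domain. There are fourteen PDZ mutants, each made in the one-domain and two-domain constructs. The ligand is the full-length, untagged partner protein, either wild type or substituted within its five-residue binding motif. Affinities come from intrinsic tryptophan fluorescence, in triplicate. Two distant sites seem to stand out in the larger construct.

Do I need another ligand first? I would if the motif had been supplied as a minimal dye-labeled peptide, since distant couplings can vanish on lengthening one, even when affinity holds steady. Here the motif already sits in its intact, unlabeled protein, so that concern doesn't arise.

I'll analyze the data as they stand. Each coupling is RT ln[(Kd protein mutant × Kd ligand mutant)/(Kd wild type × Kd double mutant)], negative for more than additive weakening. I'll subtract one-domain from two-domain values, propagate errors, and attribute clear differences to the neighbor.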